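# Blockable binding may not be receptor binding when a ligand carries a cell-penetrating peptide

A targeting ligand that carries a cell-penetrating peptide can show blockable binding on cells that are supposed to lack its receptor. A radiolabeled nanobody against the epidermal growth factor receptor (EGFR), carrying L-penetratin, binds substantially to nominally receptor-negative HEK293 cells, and excess unlabeled, peptide-free nanobody blocks part of that binding. The labeled nanobody without peptide gives no warning: it barely binds those cells and is completely blocked on receptor-rich ones.

The usual calculation, total minus blocked binding, assumes that the blocker removes all receptor binding and nothing else. But competition alone does not identify the binding site. Any off-target binding that the blocker displaces gets counted as specific, while incomplete competition biases the result the other way. Blockable binding is therefore not even a guaranteed lower bound on receptor binding.

One possible reason for the drop on negative cells is that the nanobody portion makes nonspecific surface contacts, which excess nanobody competes away. Alternatively, those cells may carry a little receptor, with penetratin stabilizing binding to it. In that case, subtracting their drop would remove real signal.

What to do:

- Measure your conjugate's binding to verified receptor-free cells, ideally a knockout of your own line, with and without your usual blocker under matched conditions. A drop beyond replicate scatter means that some blockable signal is receptor-independent.
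- If those cells show a drop, first try subtracting it from the drop on positive cells. This correction is unvalidated and assumes equal displaceable background on both lines, so report it as an estimate beside the uncorrected value.
- Run the controls for each peptide and stereoisomer, because their behavior differs. With L-nona-arginine, the same nanobody is not blocked on positive cells and binds negative cells almost as well. For both peptides, the D-form conjugate is more blockable on positive cells than the L-form.

The blocking on negative cells occurs with this L-penetratin conjugate in monolayers at 37 °C, with picomolar tracer and micromolar blocker. Whether it extends to other ligands, peptides, cell lines or conditions isn't established, so do not assume that they are exempt. Ordinary subtraction remains reasonable for a ligand that is completely blocked and barely binds negative cells, like the peptide-free nanobody.

For a peptide conjugate, include negative cells with and without blocker by default. Until you have that comparison, report total minus blocked binding as "blockable" rather than "receptor-specific."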